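Peptide arrays are meant to find a phosphatase's substrates: spots that lose phosphate stop staining with an antibody. Yet against a buffer control, even catalytically dead enzyme can dim many spots. The reason is unknown, though bound protein might obstruct the antibody.

Similarly, microbiologists return a missing gene to a sugar-metabolism mutant, switch it on with a sugar, and look for recovery. The sugar itself can restore the trait, in some cases probably by bypassing the defect. Both comparisons remove an entire treatment to test one of its properties.

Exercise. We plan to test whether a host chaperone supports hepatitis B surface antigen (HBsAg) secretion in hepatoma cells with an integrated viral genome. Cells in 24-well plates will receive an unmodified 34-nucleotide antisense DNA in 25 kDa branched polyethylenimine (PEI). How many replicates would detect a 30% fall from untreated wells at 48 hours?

Solution. Untreated wells lack the whole delivery package, so anything that the package does will be credited to the sequence. Like the dead enzyme or the sugar, this package has an effect: PEI carrying short DNA can lower HBsAg by 50–60% without targeting anything, leaving viability and viral e antigen unchanged. More replicates would only implicate the chaperone more confidently, even if it is irrelevant.

First pilot a non-targeting 34-mer, matched in strandedness, backbone, dose and PEI ratio. PEI alone, naked DNA and PEI with plasmid all miss the effect. Calculate replicate numbers from this control's mean and variance, and reserve wells for confirmation with another carrier.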